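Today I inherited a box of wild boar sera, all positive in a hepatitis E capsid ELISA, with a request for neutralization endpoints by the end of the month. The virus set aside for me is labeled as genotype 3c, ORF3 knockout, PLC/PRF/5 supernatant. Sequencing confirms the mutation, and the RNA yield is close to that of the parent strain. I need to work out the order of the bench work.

That healthy yield fits what this cell line does: it keeps exporting membrane-covered virus when ORF3 is gone. Sequencing tells me nothing about antibody access. If I use the stock straight from the tube, I could wrongly call the whole box non-neutralizing.

So it gets the same preparation as its parent. I will bring clarified supernatant to 1% sodium deoxycholate, give it 2 hours at 37°C, and keep what a 50 kDa polyethersulfone filter retains after 10 minutes at about 3,300 × g. A processed medium blank will tell me whether the cells need the buffer exchanged further.

Only then will I titrate, aiming initially for about 100 foci per well and an hour at 37°C with fourfold serum dilutions. Support for this comes from a single strain, so my first plate will compare stripped and mock-treated virus using known positive and negative sera. Once the positive neutralizes stripped virus in a dose-dependent way, I can run the boar samples and record reciprocal 50% endpoints, labeled as anti-capsid activity.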